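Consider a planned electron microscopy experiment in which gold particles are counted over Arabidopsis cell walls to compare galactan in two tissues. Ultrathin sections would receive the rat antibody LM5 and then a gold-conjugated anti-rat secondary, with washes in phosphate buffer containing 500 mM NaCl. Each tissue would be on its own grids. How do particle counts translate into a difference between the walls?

Specific counts equal accessible sites multiplied by labeling efficiency, so comparing grids requires steady efficiency. In Arabidopsis LR White immunofluorescence, 500 mM NaCl washes make LM and JIM binding less consistent. If that carries over to gold, which is unconfirmed, counts could differ between identical walls.

Therefore label about three known positive grids each at 500 and 100 mM NaCl, with everything else matched and no-primary controls, and repeat another day. For the low-salt washes and secondary, try 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Switch if specific counts are higher or steadier.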